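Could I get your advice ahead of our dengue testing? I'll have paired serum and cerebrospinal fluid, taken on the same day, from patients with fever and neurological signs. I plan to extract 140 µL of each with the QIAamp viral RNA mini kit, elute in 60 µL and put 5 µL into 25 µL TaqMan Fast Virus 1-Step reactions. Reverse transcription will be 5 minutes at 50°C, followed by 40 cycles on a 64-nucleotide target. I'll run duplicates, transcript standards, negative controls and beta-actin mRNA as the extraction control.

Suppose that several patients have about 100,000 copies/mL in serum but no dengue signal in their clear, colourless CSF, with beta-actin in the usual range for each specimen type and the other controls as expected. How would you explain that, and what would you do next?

Each reaction receives RNA from about 12 µL of specimen, so your sera supply roughly 1,200 copies per well. Assuming you detect five to ten copies, the CSF limit is roughly 400 to 900 copies/mL.

Could inhibitors be hiding a positive? Clear CSF contains little haem or protein, the column washes away most of what there is, and substantial inhibition should delay beta-actin, which is normal. The richer serum matrix amplified too, so I would accept these negatives.

These patients have acute dengue, with CSF viral RNA absent or at least roughly a hundredfold below serum. That is unsurprising, since neurological signs can come from shock, liver failure, low sodium or immune-mediated injury, and virus within brain tissue need not reach the CSF.

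Next I would test paired CSF and serum for dengue IgM and NS1, review CSF cells and protein, electrolytes, liver function and imaging, and test for other causes, especially herpes simplex and locally circulating encephalitis viruses. Report the CSF as dengue RNA not detected.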